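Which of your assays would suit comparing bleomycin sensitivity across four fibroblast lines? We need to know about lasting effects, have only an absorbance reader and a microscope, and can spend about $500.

I'd use a clonogenic assay with crystal violet, because it measures whether cells can still divide long after treatment. Plates, stain and a small vial of bleomycin should fit within $500 if you already have medium and serum.

First check plating efficiency by seeding 200, 500 and 1,000 untreated cells per well in six-well plates. Then treat subconfluent cultures at similar passage for one hour, trying 0, 0.3, 1, 3, 10 and 30 µg/mL. Wash, count and replate in triplicate, aiming for 30 to 100 colonies per well and seeding more at higher doses. After about 14 days, fix with methanol, stain with 0.5% crystal violet and count colonies of at least 50 cells. Normalise to each line's own untreated plating efficiency, and compare the dose giving 10% survival across three independent runs. Use frozen single-use aliquots from one bleomycin lot, since potency varies.

Primary fibroblasts often form sparse, diffuse colonies. If yours do, use a regrowth assay for all four lines: treat, replate thinly in 96-well plates, grow for seven to ten days, and stop before controls reach confluence. Stain with crystal violet, dissolve it in 10% acetic acid and read at 590 nm. Check under the microscope too, since enlarged senescent cells still take up stain. Short MTT assays would mislead, because those arrested cells remain metabolically active.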